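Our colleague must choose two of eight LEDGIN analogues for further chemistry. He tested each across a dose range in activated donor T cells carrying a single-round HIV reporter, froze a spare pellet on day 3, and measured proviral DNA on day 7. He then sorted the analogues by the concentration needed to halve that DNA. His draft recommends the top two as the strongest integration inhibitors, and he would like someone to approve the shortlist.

Late provirus counts in dividing primary T cells reflect both integration and subsequent cell growth. Reporter-expressing cells appear to be outgrown while silent proviruses persist, so vehicle cultures lose copies that treated cultures can keep. His ranking may therefore penalize the analogues that silence best, by flattening or inverting their curves.

He should rerank using the day 3 pellets. Nested Alu-LTR qPCR, normalized to a single-copy gene, gives integrated copies per cell, I, without counting unintegrated DNA. For each analogue, he should fit I(d,3)/I(0,3) against dose d and compare the resulting IC50 values.

He should then run that assay on the day 7 DNA and calculate retention, R(d) = I(d,7)/I(d,3). The ratio R(d)/R(0) shows how much waiting inflated residual integration. Wherever it rises with dose, the original ranking was partly scoring persistence. If retention is similar across doses for every analogue, the late harvest was acceptable.

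This explanation is inferred from few donors, and day 3 may not be free of selection. He should confirm close rankings on neighboring days before dropping a compound.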